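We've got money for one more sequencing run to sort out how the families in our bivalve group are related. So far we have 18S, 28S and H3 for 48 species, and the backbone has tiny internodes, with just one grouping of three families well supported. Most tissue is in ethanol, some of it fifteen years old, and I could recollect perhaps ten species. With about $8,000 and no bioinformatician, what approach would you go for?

I'd go for target capture of ultraconserved elements or exons, using an existing bivalve probe set and a provider that handles libraries through to sequencing. Short internodes need hundreds of independent loci, and capture tolerates the fragmented DNA in old ethanol tissue.

Allow roughly $150 to $200 per sample, subject to quotes, and reserve $1,500 for assembly and alignment. That buys about 30 to 40 species, so choose two or three spanning each family, plus close outgroups. Before paying, ask for evidence that the probes recover loci from your group or its close relatives.

Extract first, from adductor muscle with a CTAB or mollusc kit to limit mucus carryover, aiming for at least 100 to 200 ng by Qubit. Then use your recollecting to replace essential species that fail, saving some tissue in RNAlater.

Ask for an alignment per locus, which you can analyse on a desktop with IQ-TREE and ASTRAL. Compare the two, because short internodes often produce conflicting gene trees, and some may remain unresolved.

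If no probes fit, transcriptomes are the best alternative, provided your ten fresh species and public data cover the families. Genome skimming is cheaper, but mostly yields mitochondrial and ribosomal genes, which are unlikely to settle this backbone.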